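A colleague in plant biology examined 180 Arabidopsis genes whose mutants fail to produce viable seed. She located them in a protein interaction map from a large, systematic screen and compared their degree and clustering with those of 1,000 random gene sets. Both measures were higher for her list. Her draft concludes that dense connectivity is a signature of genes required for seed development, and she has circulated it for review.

Repeat the comparison using genes that lack the phenotype but share the list's functional composition. Seed-lethal genes favour core processes whose complexes are densely connected anyway, which neither systematic screening nor degree matching corrects.

Annotations overlap, so build each equally sized control set by random swaps, keeping those that lower Σ(list count − control count)² across broad process terms until it plateaus. Make 1,000 sets independently and report both comparisons. Experience with this correction comes mainly from human genes, so measure its effect here. A vanished gap would be consistent with function alone.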